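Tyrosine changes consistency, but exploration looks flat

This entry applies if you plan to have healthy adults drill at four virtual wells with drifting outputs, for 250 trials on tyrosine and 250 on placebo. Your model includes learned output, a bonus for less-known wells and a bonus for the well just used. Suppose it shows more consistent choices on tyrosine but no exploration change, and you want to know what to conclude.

**What to suspect.** Your model misses repetition reaching back beyond one trial. In healthy adults on four-option drifting tasks, a decaying choice trace fits clearly better and turns tyrosine's near-zero exploration effect into a borderline decrease. Consistency rises similarly either way, so that rise cannot validate your null.

**What to change.** Give every well a trace H, initially zero each session. After each choice, apply H ← H + α(chosen − H), with chosen equal to 1 for the drilled well and 0 elsewhere. Substitute H for the previous-well indicator, changing nothing else. Estimate α between 0 and 1, and let it shift with treatment. Your original model is the case α = 1.

**How to decide.** Compare leave-one-out predictive fit, α and the exploration shift. Keep the original if fit ties and α is near 1 in both conditions. If the trace wins with the shift unchanged, use it and mention the agreement.

A changed shift could be an uncovered effect or a trade-off between parameters. Fit both models to simulated treatment changes in exploration, repetition strength and α, alone and combined. Accept the trace estimate if that model separates them and fits your observations better. Otherwise, publish both and describe the effect as model-dependent.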